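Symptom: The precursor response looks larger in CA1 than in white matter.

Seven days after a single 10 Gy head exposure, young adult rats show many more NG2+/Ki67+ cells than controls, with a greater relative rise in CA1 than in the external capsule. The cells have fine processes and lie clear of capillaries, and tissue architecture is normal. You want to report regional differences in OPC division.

Possible cause: Your count may include microglia, which can divide while branched and NG2+, even in normal-looking tissue. Expect roughly an eightfold rise in dividing microglia here. They probably distort gray matter counts most, because dividing OPCs are scarce there.

Remedy: Repeat the stain with Iba1 added, in exposed and control animals. Using confocal steps of about 0.5 µm, assign every Ki67+ nucleus surrounded by Iba1 to microglia or macrophages, regardless of NG2. Compare regions again using only nonvascular NG2+/Ki67+/Iba1− cells. A real OPC increase may well remain.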